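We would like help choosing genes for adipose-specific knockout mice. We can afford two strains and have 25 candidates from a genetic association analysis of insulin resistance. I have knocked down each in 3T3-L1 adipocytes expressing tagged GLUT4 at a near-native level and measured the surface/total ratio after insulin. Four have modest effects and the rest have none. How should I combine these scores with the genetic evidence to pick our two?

Hold off on combining them, because your best candidate may be among the 21 negatives. Near-native expression does not ensure that a reporter registers knockdown effects. The warning comes from one construct in one model, but checking costs far less than a mouse strain.

With only 25 genes, I would remeasure them all in parental adipocytes. Use 0, 0.5 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. Label with LM048 on live, cold cells without glucose, then fix, and verify that GLUT4 siRNA lowers staining. Record total GLUT4 separately, because a ratio can conceal protein loss.

To learn whether your existing scores are usable, deplete about ten known regulators, including Trarg1, Stx6 and Vps45, comparably in both lines. Co-stain surface transferrin receptor. Calculate knockdown signal / non-targeting signal and regress reporter-line values on parental values, separately by cargo and dose.

Keep the scores if the GLUT4 slope is near one with replicate-sized scatter. If only transferrin receptor agrees, set them aside, since rescaling will not recover the order. Combine the endogenous effects with your genetics instead.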